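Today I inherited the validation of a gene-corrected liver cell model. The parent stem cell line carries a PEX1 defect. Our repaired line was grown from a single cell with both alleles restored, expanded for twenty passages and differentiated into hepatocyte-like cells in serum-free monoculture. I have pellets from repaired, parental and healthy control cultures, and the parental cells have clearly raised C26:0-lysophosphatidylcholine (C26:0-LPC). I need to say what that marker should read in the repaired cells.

A lipid's level reflects the sources and turnover of its own pool. That is why I would not expect C26:0-LPC to follow total hepatic C26:0 down after correcting only an animal's liver. My culture, however, descends from one fully repaired cell. There are no mutant neighbors or distant tissues, and twenty passages have diluted away any stored lipid. I will predict a healthy control level and compare the three lines as usual. If it stays high, I will question the clone's identity and peroxisome function.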